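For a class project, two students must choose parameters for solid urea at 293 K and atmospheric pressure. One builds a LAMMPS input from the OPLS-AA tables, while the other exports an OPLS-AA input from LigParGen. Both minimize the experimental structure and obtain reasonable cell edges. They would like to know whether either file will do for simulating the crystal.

One file came from LigParGen.

**1. Why does that matter?**
Its individually calculated charges effectively define another force field. Expect dense amorphous urea, probably because those charges are much stronger, although that explanation remains untested in isolation.

**2. Would cohesive energies settle the choice?**
No. Like minimized edges, they can look right for a model that loses crystallinity.

**3. What would settle it?**
Give each model at least 10 ns at the target temperature and pressure, with 5 × 5 × 5 cells and independent axes. Reject any that loses the experimental packing.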